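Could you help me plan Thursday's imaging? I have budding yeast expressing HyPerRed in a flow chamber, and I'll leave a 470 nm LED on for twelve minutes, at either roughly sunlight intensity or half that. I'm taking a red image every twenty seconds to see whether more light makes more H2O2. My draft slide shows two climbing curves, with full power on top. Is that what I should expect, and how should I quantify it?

Redraw both curves flat for about two minutes, then falling, with full power lowest. Blue light bleaches HyPerRed, which can overwhelm the brightening even as H2O2 accumulates. That timing rests on little evidence, so check yours.

On Thursday, also image yeast carrying the peroxide-insensitive C199S variant at both powers, using identical settings. Normalize every cell to its pre-light value, then divide each sensor value by the C199S mean for the same power and frame. Peroxide appears as slower fading than C199S, so these ratios should give you your climbing curves.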